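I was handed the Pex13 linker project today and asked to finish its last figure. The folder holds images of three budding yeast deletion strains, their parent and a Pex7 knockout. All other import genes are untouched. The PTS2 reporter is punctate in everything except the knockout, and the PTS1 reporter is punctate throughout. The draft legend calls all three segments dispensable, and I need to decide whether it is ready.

Every mutant was imaged with its full supply of Pex7. That surplus could cover for poor recycling, which the knockout cannot tell me. I'll repress Pex7 translation about tenfold with a tetracycline riboswitch, backing off if the parent's import falters, and blot to confirm comparable levels. Then I'll remeasure both peroxisome-to-cytosol ratios, looking for a mutant deficit confined to PTS2. I'll also measure the share of Pex7 pelleting with organelles at native expression, because it could be stuck while cargo still arrives. Until then, the legend must leave each segment's role open.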